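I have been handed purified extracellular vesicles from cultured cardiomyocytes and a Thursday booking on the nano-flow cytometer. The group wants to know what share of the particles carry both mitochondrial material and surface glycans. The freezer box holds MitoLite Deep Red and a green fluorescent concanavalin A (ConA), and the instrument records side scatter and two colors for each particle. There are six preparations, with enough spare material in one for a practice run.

My first thought is a single master mix, since the targets differ. But co-incubation with ConA can nearly abolish MitoLite detection, taking the double positives with it. That is a staining problem, so I cannot count on a cytometer to avoid it. MitoLite must go in first, and I must check each channel against its single stain.

I will titrate each dye alone, staying below saturation, with no particles in dye-only blanks. Then I will add 1 µL of MitoLite working solution to 10 µL of vesicles at about 1 × 10¹⁰ particles/mL in PBS and incubate in the dark at room temperature. One hour is a starting guess, as the best interval is unknown. Without washing, I will add 1 µL of ConA working solution and continue to about two hours in total. I will dilute to 1 mL with PBS, further if the cytometer needs it, and record all three channels.

The spare material goes first, split into unstained, MitoLite-only, ConA-only, simultaneous and sequential aliquots. Volumes, concentrations and each dye's exposure time should match as closely as possible. For each channel, positive fraction is fluorescent concentration divided by scatter concentration. Retention is the dual-stained fraction divided by the single-stained fraction.

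I hope to keep roughly two-thirds or more. If the loss exceeds replicate variation, I will lengthen the first incubation or use less ConA. Comparing scatter sizes and counts with the unstained aliquot will reveal aggregation.

Another stained aliquot gets 0.5% NP-40 for 30 minutes before dilution, which should remove colocalization. Much of the ConA signal may survive, so ConA alone does not identify a vesicle. Nor does glycan binding prove endoplasmic reticulum origin.

I will report double positives against each channel separately, since those totals can differ severalfold. The mechanism is unproven and the limited evidence comes from particle tracking, so my own retention check matters.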